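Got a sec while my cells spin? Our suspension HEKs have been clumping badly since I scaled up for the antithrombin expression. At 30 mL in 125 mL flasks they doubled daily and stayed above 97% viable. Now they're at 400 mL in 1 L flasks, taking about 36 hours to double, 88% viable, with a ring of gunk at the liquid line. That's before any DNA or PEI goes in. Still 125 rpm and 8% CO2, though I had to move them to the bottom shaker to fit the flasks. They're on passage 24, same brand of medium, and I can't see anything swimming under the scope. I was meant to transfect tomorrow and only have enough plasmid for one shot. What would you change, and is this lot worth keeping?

I'd postpone and save the plasmid. They're most likely short of oxygen and poorly mixed, since you've gone from 24% to 40% fill, and they should be recoverable.

- Drop to 200 to 250 mL per vented 1 L flask. Today, let the big clumps settle, spin the suspended cells at 100 to 200 g for five minutes and reseed in fresh, warm medium at about 0.5 million/mL.
- Check the bottom shaker's orbit. About 125 rpm suits a 19 to 25 mm throw, whereas 50 mm needs nearer 95 rpm. Overly hard shaking could also explain the ring and the deaths.
- Check the temperature down there with a thermometer in a flask of water, and the CO2 if it's a separate chamber.

To tell these apart, put a 30 mL culture on each shaker for two days. If both thrive, blame the large flask conditions. If only the bottom one struggles, it's that shaker. If both struggle, test for mycoplasma and try another medium lot. Passage 24 alone wouldn't worry me, but thaw a backup now.

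Transfect once they're above 95% viable and doubling daily for two passages in the big flasks, splitting the 400 mL between two. Avoid anti-clumping agent beforehand because it interferes with PEI, and rehearse with a spare GFP plasmid before committing yours.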